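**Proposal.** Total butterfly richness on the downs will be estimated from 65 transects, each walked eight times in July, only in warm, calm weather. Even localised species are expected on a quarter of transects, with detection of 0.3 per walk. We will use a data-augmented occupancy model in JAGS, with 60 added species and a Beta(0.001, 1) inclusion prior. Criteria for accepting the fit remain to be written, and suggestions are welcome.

**Review.** Most referees would query weather effects on detection, which your restriction on walking conditions largely handles. I would draw attention to the headline number being a tally of gated variables, each able to change only when a long row of others reads zero. The longer the row, and the likelier each entry is to be filled, the less often the gate opens, however good the observations are.

For an added butterfly, the gate is absence from all 65 transects. This account is untested, but it is probably why strong designs can yield sluggish chains. Yours leaves a localised species unseen with probability about 0.76^65, which is negligible. A blanket R-hat threshold could commit you to rejecting an essentially complete survey. It might even tempt you to prefer a small subset of the data because that converges.

The proposal should say that, for this sampler and prior, richness has its worst R-hat when hardly any species are missed. Slow inclusion indicators can hold it above 1.5, or at infinity, even after 200,000 iterations. Sparse data usually avoid that, but their estimates are wide and often too large.

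I suggest this wording: "We will estimate the fraction of species missed from a pilot fit. Chains will begin with 0, 30 and 60 added species included. Hyperparameters must converge in their own right. Richness traces will be shown for every chain, and any persistent sticking will be reported next to the richness estimate."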